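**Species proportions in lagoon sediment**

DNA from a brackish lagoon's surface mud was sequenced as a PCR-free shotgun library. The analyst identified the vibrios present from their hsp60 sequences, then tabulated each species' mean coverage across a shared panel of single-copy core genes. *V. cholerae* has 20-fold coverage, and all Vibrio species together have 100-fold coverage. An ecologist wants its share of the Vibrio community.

Discounting *V. cholerae* because hsp60 appears in the workflow would understate its abundance. This species and *V. vulnificus* tend to be inflated when community hsp60 amplicons are counted, possibly because each chromosome carries a copy and primers bind unequally.

Here, hsp60 supplied only the names. The quantities came from single-copy genes sequenced without targeted amplification, so neither the second copy nor primer affinity enters them. Divide each species' coverage by the Vibrio total as usual, and report *V. cholerae* as about 20% of Vibrio genomes.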